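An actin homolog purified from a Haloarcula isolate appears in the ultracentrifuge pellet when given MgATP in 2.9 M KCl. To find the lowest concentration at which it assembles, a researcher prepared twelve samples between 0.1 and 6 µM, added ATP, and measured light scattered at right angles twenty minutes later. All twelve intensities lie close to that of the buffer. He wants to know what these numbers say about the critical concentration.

Reporting a critical concentration above 6 µM would mistake undetected polymer for absent polymer.

Consider how the signal arises. At steady state, total protein C stays monomeric up to the threshold Cc, and the excess assembles. Polymer therefore equals max(0, C − Cc). If each unit contributes intensity m above a background b, then

I = b + m·max(0, C − Cc).

A flat line can mean either that C never exceeds Cc or that m is too small to see. The pellet points to the second explanation.

The remedy is to increase m. Larger assemblies scatter more per subunit, and crowding probably helps by bundling short or unstable filaments, although that mechanism is untested. Try 17.6% PEG 8000 with 6 µM protein, checking that 3 mM MgATP gives a signal, ADP does not, and no salt crystallizes. Then incubate the whole series in PEG for three hours at 37 °C. Read at 315 nm, confirm the plateau later, subtract PEG blanks and fit.

These starting conditions come from a single protein, and crowding can move Cc itself. Compare your estimate with the x-intercept of pelleted versus total protein without PEG, and label both apparent.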